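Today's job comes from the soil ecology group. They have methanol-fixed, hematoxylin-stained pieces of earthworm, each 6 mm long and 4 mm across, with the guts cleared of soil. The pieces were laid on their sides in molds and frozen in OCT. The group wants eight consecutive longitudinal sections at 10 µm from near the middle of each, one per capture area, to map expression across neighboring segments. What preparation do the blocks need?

Lengthwise sections of a worm make me check the geometry before anything else. A threadlike piece can freeze a degree or two off level, and that is enough for one end to leave the cutting plane before the other enters it. Aligning the block face does nothing about that. The remedy in such cases is to re-embed the piece on OCT that has already been cut flat on the chuck.

The depth that gives full-length sections is roughly the diameter minus the length times the tangent of the tilt. Suppose these froze two degrees off. Over 6 mm, I would lose about 210 µm. That would rule out any complete section of a 150 µm thread, but these pieces are 4,000 µm across. About 380 of a possible 400 sections would still reach both ends, and I need only eight from the middle. Re-embedding would buy me almost nothing, so I will use the molded blocks.

1. I will let each block reach chamber temperature, then freeze it onto a chuck with fresh OCT.
2. I will align the block face with a clean blade and lock the head.
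3. I will trim until the stained body wall shows, then continue for a little under 2 mm, taking thinner cuts as I get close.
4. I will put a 10 µm test section on plain glass and confirm that it shows the gut and body wall along the piece.
5. I will collect eight consecutive sections, centering each on its own capture area and recording the order.
6. I will keep the slides cold, cover the exposed tissue with OCT and return the block to the freezer.

Some tissue trimmings can go into a chilled tube for the routine RNA quality check. I can tell the group that their blocks are ready to cut as supplied.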